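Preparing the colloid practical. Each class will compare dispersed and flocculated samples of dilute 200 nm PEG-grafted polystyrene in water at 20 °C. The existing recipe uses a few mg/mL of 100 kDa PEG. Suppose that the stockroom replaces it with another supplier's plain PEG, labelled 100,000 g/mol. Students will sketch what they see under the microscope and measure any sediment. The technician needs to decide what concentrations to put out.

1. Read the molecular weight on the new bottle. A switch to 2–8 kDa PEG would call for a series spanning 15–150 mg/mL, because those chains appear to need perhaps 40–50 times more mass. This bottle is 100 kDa, just like the old one, so the usual doses apply.

2. Dissolve the PEG at 12 mg/mL and dilute portions to 2 and 6 mg/mL. Mixing each solution 1:1 with double-strength particles gives 1, 3 and 6 mg/mL, which covers the range where long chains start to cause clustering.

3. Mix one more portion of particles 1:1 with water. This gives students a dispersed reference at the same particle concentration.

4. Prepare the tubes two weeks ahead and store them at 20 °C. They can take that long to equilibrate, and the flocs redisperse at 40–50 °C.

5. Examine each tube by microscopy as well as for sediment, since small clusters may not settle. Put out the reference and the three usual concentrations for the class.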